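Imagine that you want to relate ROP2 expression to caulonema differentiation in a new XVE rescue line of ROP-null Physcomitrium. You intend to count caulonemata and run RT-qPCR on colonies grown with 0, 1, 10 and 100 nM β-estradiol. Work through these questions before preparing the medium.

**Which doses would serve better?** Use 0, 0.02, 0.2, 0.4 and 0.9 nM plus 1 µM. Developmental states can change within one sub-nanomolar doubling, yet some lines peak only around 1 µM.

**Why might low doses differ in caulonemata but not in measured transcripts?** Transcript levels could truly be equal, but more likely they differ too slightly to measure. Assign thresholds from the counts.

**What comes before declaring a plateau?** Compare every phenotype and the two highest doses' transcripts. Try extra doses around low transitions, and titrate across 1 nM–1 µM if the highest improves expression or rescue.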